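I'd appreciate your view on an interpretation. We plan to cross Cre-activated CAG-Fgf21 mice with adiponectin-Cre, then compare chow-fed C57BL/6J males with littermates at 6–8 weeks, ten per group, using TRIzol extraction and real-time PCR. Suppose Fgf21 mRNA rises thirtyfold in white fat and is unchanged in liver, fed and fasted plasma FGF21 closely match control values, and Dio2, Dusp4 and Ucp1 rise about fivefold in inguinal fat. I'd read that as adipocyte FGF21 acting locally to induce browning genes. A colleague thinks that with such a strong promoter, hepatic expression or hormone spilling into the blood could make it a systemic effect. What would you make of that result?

A systemic explanation requires more FGF21 to reach tissues through the blood in the overexpressing mice than in their littermates. CAG is strong and broadly active, but expression here depends on Cre removing the stop cassette, and adiponectin-Cre is well restricted to adipocytes. Unchanged liver mRNA argues directly against hepatic expression. Leakage without Cre could be hidden if the controls also carry the transgene, but it would then be shared and could not explain a fivefold difference between groups.

Spillover is the fairer concern. However, adipose Fgf21 starts low and the liver supplies most circulating hormone, so a thirtyfold rise can matter within fat while adding little to plasma. The plasma comparison would mislead if the assay missed the transgenic protein, but ordinary mouse FGF21 should be detected equally whatever its source. A hidden surge is also unlikely, because CAG drives continuous expression and levels match in both the fed state, when an addition would be easiest to see, and the fasted state.

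The groups also differ in Cre or transgene carriage, and browning could shift the PCR reference gene. Neither is likely to mimic this result. Adiponectin-Cre alone is not a recognised cause of browning, and the reference would have to fall about fivefold, which would be obvious in raw Ct values at equal RNA input.

The result therefore supports adipocyte FGF21 acting locally to induce browning genes, with Dusp4, an ERK-responsive gene, consistent with FGF signalling in the depot. The colleague's alternatives are answered by the liver and plasma measurements. Local action here includes both autocrine and paracrine signalling, which these data do not separate.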